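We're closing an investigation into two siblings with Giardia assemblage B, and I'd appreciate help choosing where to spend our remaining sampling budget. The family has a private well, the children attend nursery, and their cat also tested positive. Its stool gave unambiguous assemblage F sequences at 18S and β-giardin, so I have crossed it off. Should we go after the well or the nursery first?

Put the cat back among the candidates before choosing. Those two PCRs can both amplify F while overlooking B in the same stool, leaving flawless sequences. Test the stored extract with GDH and, ideally, a B-specific PCR, including a control containing a little B in excess F. Until an assay capable of exposing B succeeds, the cat's status is undetermined, and a failed reaction changes nothing. Confirmed B would keep it under consideration without showing who infected whom. Meanwhile, pursue both the well and the nursery, reserving money for this retest.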